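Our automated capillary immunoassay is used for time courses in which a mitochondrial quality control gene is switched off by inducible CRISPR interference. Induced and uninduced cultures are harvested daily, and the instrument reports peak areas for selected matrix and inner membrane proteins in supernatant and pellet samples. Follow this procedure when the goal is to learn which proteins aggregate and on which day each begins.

Every time point needs a sonicated and an unsonicated sample. A growing pellet peak from detergent alone may reflect dispersible material, giving a membrane protein a false onset of resistant aggregation.

1. Lyse each harvest for 30 minutes on ice in buffered saline, protease inhibitors and 1.5% dodecyl maltoside. Hold protein at 2 mg/mL so that culture growth does not alter extraction.
2. Store some input for checking recovery, and distribute the rest between two tubes.
3. Sonicate one tube now, starting at eight pulses of 5 seconds on ice. Prevent heating and frothing, which can denature protein. Later sonication in denaturant cannot replace this step, because the fractions have already been separated.
4. Establish the setting on a late harvest, since instruments deliver different power. A known aggregate must still sediment, while SOD2 and an unaffected membrane marker must dissolve. When in doubt, raise the pulse count until the target's insoluble share steadies with these controls intact. Use that setting throughout.
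5. Centrifuge the pair at 20,000 × g and 4°C for 15 minutes, retaining both supernatants. Identical spins isolate the effect of sonication.
6. Give pellets two PBS washes to remove carryover. Agitate vigorously for one hour in the original lysate volume of buffered 8 M urea with 1% SDS.
7. Dilute fractions equally into a matched, instrument-compatible buffer and run equal volumes within the linear range. Calculate pellet area/(pellet area + supernatant area). Confirm that the areas add up to input, and plot abundance separately because it may drop.
8. Plot both curves. Date resistant aggregation from when the sonicated share reproducibly exceeds its uninduced control. Label an excess found only without sonication as detergent-insoluble but sonication-sensitive.

Keep the unsonicated curve, since early, weak assemblies may be dispersed and release does not demonstrate correct folding. Support for this distinction comes from very few proteins, so run the pair for every new target.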